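A mouse with abnormally dense bones can have abundant bone-breakdown fragments in its blood, although its bone-dissolving cells barely work. Its enlarged bone surface probably carries many more such cells. A readout that grows with sheer numbers can thus suggest an activity that is lacking.

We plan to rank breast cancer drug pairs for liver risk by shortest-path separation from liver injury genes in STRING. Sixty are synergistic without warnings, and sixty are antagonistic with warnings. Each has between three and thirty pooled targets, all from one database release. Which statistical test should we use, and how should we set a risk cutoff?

Both choices assume that the score reflects risk, yet it summarizes sets of unequal size, and size alone can shift such scores.

| Bone | Network |
|---|---|
| Blood marker | Closeness |
| Cell number, probably | Target number or centrality, possibly |
| Feeble cells look active | Unflagged pairs look hazardous |

The network explanation is untested, but synergistic, unflagged pairs do tend to lie closer to both disease and toxicity genes, though less consistently for liver injury. A distance cutoff could reject the best candidates.

Change the score first. Run a random walk from each pair's targets with restart probability 0.5, keep non-seed genes above the elbow of the ranked probabilities, and test disease and toxicity enrichment separately. Compare groups by rank-sum tests, expecting higher liver enrichment in flagged pairs, although heart and nerve sets can stay reversed. Select sets and cutoffs within training folds, maximizing balanced accuracy.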